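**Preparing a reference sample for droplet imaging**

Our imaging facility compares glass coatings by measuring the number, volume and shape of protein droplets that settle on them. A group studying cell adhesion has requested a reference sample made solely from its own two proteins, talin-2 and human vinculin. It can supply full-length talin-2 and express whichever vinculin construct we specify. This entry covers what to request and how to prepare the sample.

1. **Request full-length vinculin carrying N773A, E775A, K944Q, R945Q and K1061Q.** This choice matters most. Both head–tail contacts must be disrupted for vinculin to condense autoinhibited talin-2 unaided.
2. **Decline N773A/E775A alone or the D1 fragment.** The former retains one contact, even if described as active. The latter binds talin but probably cannot cross-link it. Either would leave every coating essentially bare.
3. **Confirm that talin retains its dimerisation domain.** Removing it strongly suppresses condensation.
4. **Premix the proteins, then dilute.** Use 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Allow for stock salt, because droplets are salt-sensitive. Other buffers need their own validation.
5. **Titrate, and image after one hour at room temperature.** Try 1 to 6 µM of each protein initially. Fixed timing matters because droplets mature.
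6. **Include wild-type vinculin as a negative control.** If the reference also lacks droplets, recheck its five substitutions before increasing the crowder.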